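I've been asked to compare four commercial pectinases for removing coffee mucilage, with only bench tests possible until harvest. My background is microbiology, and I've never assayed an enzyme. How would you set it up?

I'd rank them by how quickly they thin a pectin solution under coffee tank conditions, then confirm the best two on cherries at harvest. Viscosity is a good guide because a few cuts in the pectin chains loosen mucilage, and you only need a water bath, a pipette and a stopwatch.

- Make one batch of 1% high-methoxyl citrus pectin in 50 mM acetate, pH 5. Wet the powder with a little ethanol to prevent lumps, hydrate it overnight in the fridge and recheck the pH.

- Work at the mill's temperature, often 20 to 25 °C, since rankings at the datasheet optimum may not hold.

- Dilute each product fresh and add 1 mL to 19 mL of pectin, aiming for 10, 100 and 1,000 ppm initially.

- Time drainage between two marks on the same 10 mL pipette at 5, 10, 20, 40 and 60 minutes. Pectin with boiled enzyme represents no thinning, and plain buffer represents complete thinning. If those times are too close, fit a narrower tip.

- Find a dose that gets halfway between them in 10 to 30 minutes, then repeat in triplicate. Doubling the dose should roughly halve that time, which is your check that the assay works.

- Repeat at pH 4 and at 15 °C, because tanks acidify and nights are cool.

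Compare the cost of reaching halfway in a fixed time, as suppliers' units aren't interchangeable. A DNS reducing sugar assay is handier for many samples, such as storage checks, but it predicts mucilage removal less directly. If anyone has frozen cherries, use those for an early confirmation.

At harvest, treat 500 g lots of freshly pulped beans from one batch at half, full and double the supplier's dose. Wash a sample hourly and record when the parchment feels gritty. Include an untreated lot, since natural fermentation is what the enzyme has to beat, and have the coffee cupped before recommending a product.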